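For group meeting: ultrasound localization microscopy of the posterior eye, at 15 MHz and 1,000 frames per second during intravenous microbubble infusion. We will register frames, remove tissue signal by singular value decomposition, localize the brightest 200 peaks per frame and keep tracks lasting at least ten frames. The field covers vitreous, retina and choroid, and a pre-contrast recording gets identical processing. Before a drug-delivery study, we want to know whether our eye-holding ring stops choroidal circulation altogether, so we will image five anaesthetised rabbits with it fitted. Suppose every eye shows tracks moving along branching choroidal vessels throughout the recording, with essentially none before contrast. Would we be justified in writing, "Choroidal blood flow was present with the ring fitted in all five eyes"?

The evidence would consist of bright echoes that survive tissue filtering and can be linked across frames, so the first concern is whether anything besides circulating bubbles could supply them. Taking the brightest 200 peaks guarantees detections even in noise, and ten frames span only 10 ms, so some chance tracks are possible. However, the pre-contrast recording faces the same selection, with the same sources of noise and residual tissue motion, and yields essentially none. Chance linking would also not be expected to follow branching vessels.

Real bubbles might be present without circulation if they were trapped and rocked by eye movement. Registration and tissue filtering work against that signal, and rocking would not explain progress along branches throughout the recording. Sustained passage of intravenously delivered bubbles requires moving blood.

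The flow might instead belong to a neighbouring bed. At 15 MHz the wavelength is about 0.1 mm, comparable to the thickness of these layers, but isolated bubbles are localized more finely than that. Rabbit retinal vessels are also largely confined to the medullary rays, making them a poor mimic of a branching network at choroidal depth.

The method can certainly miss things. Filtering may remove slow capillary flow, and the fixed peak quota means that track counts could look similar despite a large fall in perfusion. Those limits would undermine a claim that flow was normal or that every region was perfused. The proposed sentence claims neither, and the question is only whether the ring stops circulation altogether. Even reduced flow answers that, so no ring-free comparison is needed.

Given the stated result, the sentence would be justified as written, and the study should go ahead as planned.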